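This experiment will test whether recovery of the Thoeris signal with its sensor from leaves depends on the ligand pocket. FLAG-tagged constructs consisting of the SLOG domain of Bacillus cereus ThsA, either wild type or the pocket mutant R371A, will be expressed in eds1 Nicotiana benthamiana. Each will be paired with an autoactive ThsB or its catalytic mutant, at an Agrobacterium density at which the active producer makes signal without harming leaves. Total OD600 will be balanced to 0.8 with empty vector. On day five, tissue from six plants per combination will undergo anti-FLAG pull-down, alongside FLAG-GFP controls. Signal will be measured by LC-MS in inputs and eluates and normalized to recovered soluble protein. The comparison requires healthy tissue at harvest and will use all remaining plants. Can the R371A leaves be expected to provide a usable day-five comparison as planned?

The R371A leaves differ from their wild-type partners in a way that could matter for their health. An intact SLOG domain may soak up some of the signal, whereas a defective pocket would leave it free. If free signal injured the tissue, I would lose precisely the leaves I need for comparison. The eds1 background alone does not reassure me, since it blocks the usual plant TIR immune pathway without excluding every kind of damage from a bacterial enzyme that consumes NAD+.

The chosen density does reassure me. At that dose the active producer makes signal without harming leaves, so their health does not depend on a sensor mopping it up. Even if R371A binds nothing, those leaves should face roughly the exposure already known to be tolerated. Balancing to an OD600 of 0.8 with empty vector also keeps the bacterial load equal across combinations.

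Could the sensor itself do harm? Full-length ThsA depletes NAD+ through its SIR2 domain, but these constructs contain only the SLOG domain. There is no effector for either the signal or the mutation to switch on, so I see little reason for the pair to be more toxic than the producer alone.

I am less certain that R371A will accumulate as well as wild type, because a substitution can destabilize a domain, and less bait would bring down less signal whatever its affinity. However, recovered soluble protein is already being measured. Normalization will handle a moderate shortfall, and a severe one, which nothing here predicts, would be visible. The inputs will show whether both sensors had signal available, and FLAG-GFP will show how much comes down nonspecifically. A mutant eluate at background would therefore be interpretable.

I expect the R371A leaves to be healthy and usable on day five. I cannot guarantee the mutant's yield, but a pilot would take plants from the comparison to address a risk I judge small. I would infiltrate all the remaining plants as planned.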